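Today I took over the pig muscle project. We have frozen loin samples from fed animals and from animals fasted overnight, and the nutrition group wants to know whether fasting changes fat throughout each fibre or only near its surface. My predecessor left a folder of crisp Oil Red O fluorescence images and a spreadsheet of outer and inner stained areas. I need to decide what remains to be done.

The spreadsheet cannot settle this alone. Oil Red O can exaggerate the outer share of lipid and overlook inner changes, perhaps because background masks droplets while membranes take up dye. A surface-only effect is just what that could produce, even in crisp images.

My main job is therefore to recut the loin and repeat the measurement with BODIPY 493/503. I will place fed and fasted sections together, fix them, label laminin and fibre type, and give them 20 minutes of dye in the dark. Imaging follows within a day, at 488 nm with the emission band recorded. I need at least 13 fibres per type from each pig initially, one threshold throughout, and percentage stained area for the core and for 2 and 5 µm margins. The deciding test is region by feeding state.

What little is known comes from exercising men, so I will check both dyes on consecutive pig sections and request electron microscopy if they conflict. Meanwhile, I will tell the nutrition group that the location is unresolved.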